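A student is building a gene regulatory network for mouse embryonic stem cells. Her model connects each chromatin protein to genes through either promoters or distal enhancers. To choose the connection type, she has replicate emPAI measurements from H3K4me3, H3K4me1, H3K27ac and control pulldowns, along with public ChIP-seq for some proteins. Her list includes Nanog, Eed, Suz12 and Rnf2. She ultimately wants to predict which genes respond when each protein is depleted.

**1. Which connections are most at risk if the higher score decides?**

Those of the Polycomb proteins Eed, Suz12 and Rnf2 are most at risk. Each score reflects marks throughout a protein's territory. Polycomb territory extends broadly around weakly active promoters and can be equally poor in H3K4me3 and H3K4me1. Near ties follow. The PRC2 subunits Eed and Suz12 are likely to edge toward H3K4me1, so the model would wire them to enhancers and could predict the wrong target genes. Rnf2, in PRC1, may fall narrowly on the promoter side.

**2. How should she prepare the model's input?**

She should average replicates, discard proteins less than fivefold above control, and record a provisional higher-score call with its H3K4me3/H3K4me1 ratio. Most importantly, she should flag all PRC1 and PRC2 subunits as unreliable on membership alone. Their enhancer calls may represent binding around repressed promoters, so their connections should come from direct binding maps or remain unassigned. Other near ties should stay ambiguous and should not automatically receive both connection types.

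For proteins with emPAI of roughly 0.1 or higher, she can add a crude activity ranking, emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)]. A low value beside a near tie is compatible with repressed promoters, although it is not proof.

**3. Would consistent replicates validate the connections?**

They would not, because replicates and partner subunits resample the same chromatin. She should correlate binned ChIP-seq signal with each mark, then examine both marks over complete binding regions with several kilobases of flank. She should choose her near-tie threshold from the margins of mistaken calls and report each class's accuracy with Polycomb included and removed. The pattern rests on limited evidence from one cell line under one protocol, so she should finish this check before trusting the depletion predictions.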